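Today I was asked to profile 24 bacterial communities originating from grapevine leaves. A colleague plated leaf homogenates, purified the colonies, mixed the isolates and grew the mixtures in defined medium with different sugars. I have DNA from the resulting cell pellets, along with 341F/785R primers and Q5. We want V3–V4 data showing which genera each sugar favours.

Grapevine makes me think of chloroplast reads, which swamp 16S libraries when much of the extracted DNA comes from plant tissue. For such extracts I would use a reverse primer mismatching chloroplast at its 3′ end, adding a terminal phosphorothioate bond so that Q5 could not edit the mismatch away. That behaves differently across labs and would need its own pilot.

These pellets, however, grew from purified isolates in defined medium. No plant cells went into the extraction, so there is no chloroplast template to suppress. A selective primer would gain me nothing and might miss some bacteria.

I'll go ahead with ordinary 341F/785R and Q5 under our normal cycling conditions. I'll include an extraction blank, a no-template control and a mock community, then pool the libraries evenly. For depth, I can treat essentially all usable reads as bacterial and leave our usual allowance for uneven pooling. The routine taxonomy summary will let me verify that before I compare genera across sugars.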